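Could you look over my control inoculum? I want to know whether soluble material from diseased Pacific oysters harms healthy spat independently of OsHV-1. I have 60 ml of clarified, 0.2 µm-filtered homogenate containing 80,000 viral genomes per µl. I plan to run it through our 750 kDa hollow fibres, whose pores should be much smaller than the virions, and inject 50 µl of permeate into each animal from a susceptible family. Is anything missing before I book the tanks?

Switch to 500 kDa, and test the permeate before calling it noninfectious. Cutoffs are nominal, and 750 kDa fibres can pass about 5% of OsHV-1, including infectious particles. Your dose would fall from 4 million genomes to about 200,000, which may kill susceptible spat just as effectively. You could then blame soluble material for viral deaths.

Try 10 ml first, concentrating tenfold and restoring both fractions to 10 ml with virus-free seawater. Run qPCR on each, and multiply copies per µl by 50 to get the dose per animal. Look for particles with SYBR Gold on 0.02 µm filters. Counts near the genome numbers argue against free DNA, although phages stain too.

Most importantly, compare survival after injecting permeate, retentate, feed or seawater. Treat qPCR-positive permeate as infectious until then. If it kills, check the dead spat for OsHV-1 and refilter or drop to 300 kDa. Support for 500 kDa is thin, especially with homogenate loaded directly, so your own assay must decide. Even full survival cannot prove that no virus remains.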